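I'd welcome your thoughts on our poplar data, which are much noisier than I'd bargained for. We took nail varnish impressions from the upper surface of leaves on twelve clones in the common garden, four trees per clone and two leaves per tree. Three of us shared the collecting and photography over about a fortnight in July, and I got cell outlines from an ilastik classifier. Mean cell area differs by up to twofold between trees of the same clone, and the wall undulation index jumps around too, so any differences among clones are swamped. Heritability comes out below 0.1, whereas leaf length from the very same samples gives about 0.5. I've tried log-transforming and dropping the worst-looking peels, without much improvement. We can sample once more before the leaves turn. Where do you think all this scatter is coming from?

My best bet is segmentation error, since varnish also records cuticle ridges, and ilastik can split or merge cells as peel quality and focus vary. The leaf length result argues against mislabelled trees.

1. Hand trace 20 cells per image from your most discordant trees. If they converge, retrain across all three photographers' images or trace manually.
2. Plot residuals by person and date. A step between people suggests different magnification, calibration or technique.
3. If neither explains it, suspect sampling, since leaf age, light exposure and blade position all affect cell size and undulation.

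Do these checks before resampling. Then have one person collect mature sun leaves from matched shoot types and nodes over two days, peeling midway between midrib and margin. Keep pieces in 70 percent ethanol for clearing as a fallback.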